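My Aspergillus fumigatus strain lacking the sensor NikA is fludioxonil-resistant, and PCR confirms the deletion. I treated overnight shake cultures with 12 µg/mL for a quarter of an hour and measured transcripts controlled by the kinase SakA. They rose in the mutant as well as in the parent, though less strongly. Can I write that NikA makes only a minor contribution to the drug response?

This pattern can arise when excess drug reaches the pathway by another route, even though growth remains resistant. Your dose is roughly 120 times the usual wild-type IC90, the concentration inhibiting growth by 90%. Measure your parent's IC90, then treat both strains with vehicle and 1, 10 and 100 times that value. Compare transcripts and SakA phosphorylation with each strain's vehicle control. Expect the mutant to respond only at the top dose, although that boundary varies with conditions. Base your sentence on the lowest doses that clearly activate the parent, and state that range.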